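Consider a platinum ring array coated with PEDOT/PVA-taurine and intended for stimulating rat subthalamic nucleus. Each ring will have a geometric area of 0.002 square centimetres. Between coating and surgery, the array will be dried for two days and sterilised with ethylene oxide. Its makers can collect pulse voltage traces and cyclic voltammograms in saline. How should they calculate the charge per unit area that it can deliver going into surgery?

The customary calculation uses traces from the newly coated array, and it overstates the answer, because the limit falls after drying and sterilisation. Voltammetry offers no safeguard, as charge storage capacity initially appears unaltered.

During a charge-balanced biphasic pulse, the voltage ending the cathodic phase is the access voltage plus the polarisation, E. Subtraction gives E. Let I be the current that takes E to −0.6 V against Ag/AgCl. Charge is current multiplied by time, so

limit = I × t / A.

With t = 100 microseconds and A = 0.002 cm², each milliamp corresponds to 50 µC/cm².

Now let r be the processed limit divided by the fresh one. Pulsing at the fresh limit delivers 1/r times what the processed coating allows. Since r is below one, that is too much, whatever causes the decline. The algebra cannot supply r, which must come from the array itself.

The makers should therefore sterilise, aerate, soak for 24 hours in buffered saline, find I at that point, and adopt the resulting limit as their baseline.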